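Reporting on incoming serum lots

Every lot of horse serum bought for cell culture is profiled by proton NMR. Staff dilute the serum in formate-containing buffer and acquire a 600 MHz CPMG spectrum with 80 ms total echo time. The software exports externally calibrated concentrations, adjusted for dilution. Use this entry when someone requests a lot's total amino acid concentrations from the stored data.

1. Fit each metabolite's half-height linewidth in Hz. Exported concentrations miss protein-bound signal, and fast-exchange broadening reveals how much.
2. Subtract its width in a protein-free standard with identical buffer, temperature and apodization, because only excess width counts.
3. Subtract formate's sample-minus-standard width difference, because formate does not bind and therefore tracks shimming.
4. Multiply the concentration by (0.9984 + 0.567 × remainder), separately for each lot, because binding varies.
5. Verify against a methanol extract, because the coefficients are empirical.
6. Report linewidth-corrected estimates, omitting vanished peaks such as tryptophan's, which cannot be recovered.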